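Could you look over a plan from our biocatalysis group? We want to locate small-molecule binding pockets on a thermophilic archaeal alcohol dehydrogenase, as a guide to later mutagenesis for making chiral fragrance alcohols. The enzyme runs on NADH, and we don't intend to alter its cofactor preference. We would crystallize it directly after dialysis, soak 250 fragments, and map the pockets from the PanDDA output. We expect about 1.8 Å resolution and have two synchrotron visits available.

The usual course is to screen whichever crystals diffract well, but diffraction can hide local disorder. In enzymes whose loops fold around a cofactor, leaving it out can let those loops produce many false PanDDA events. If that happened with yours, real pockets would be hard to pick out, so use the first visit to choose the crystal form.

Take a few crystals of the dialyzed protein and a few co-crystallized with cofactor. Refine each, see whether the cofactor site is filled, and compare the density and B-factors of the loops bordering it.

- Where only the co-crystals have ordered loops, screen those. You aren't engineering the cofactor pocket, so you can afford to fill it.
- Where the cofactor-free loops are ordered and agree between crystals, start a small pilot with that form.
- Where both sets are disordered, seek another construct or crystal form.
- Where the visit yields no usable comparison, include the cofactor.

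Run the library in the chosen form on the second visit, and pick residues to mutate around fragments with clear density.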